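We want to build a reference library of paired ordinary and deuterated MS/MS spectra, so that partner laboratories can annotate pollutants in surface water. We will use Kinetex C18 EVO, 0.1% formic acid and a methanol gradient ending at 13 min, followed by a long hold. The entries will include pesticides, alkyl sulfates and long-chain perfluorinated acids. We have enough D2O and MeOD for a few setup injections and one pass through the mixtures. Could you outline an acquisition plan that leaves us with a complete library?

Spend your setup injections on finding the late compounds. Under these conditions, alkyl sulfates and long-chain perfluorinated acids that ordinarily emerge in the hold can arrive up to about 10 min ahead of time in D2O/MeOD, packed into narrow, tall peaks near the top of the gradient. An inclusion list copied from the ordinary run could leave those library entries empty and use up your solvent.

Begin with dodecylbenzenesulfonate and a neutral compound that elutes late. Run them in each eluent with a long hold, collecting full scans without any schedule. Plot their predicted masses over the whole chromatogram and note each displacement. Use that MeOD lot for the library, and redo the comparison if you open another.

Next, schedule the compounds that elute during the gradient at their ordinary times with a 0.4 min window. They generally move by no more than a few tenths of a minute, and you can inspect any misses manually.

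If the sulfonate moves forward, give all the late entries a window from about 11 min to past their ordinary times. Treat that as a first guess to be fitted to your standards. Avoid subtracting a fixed offset, since some early hold peaks keep their positions.

Then use one setup injection for a deuterated full scan of the late mixture, checking 13 to 16 min first. Follow the alkyl sulfates in steps of 14.016 and the perfluorinated acids in steps of 49.997. Keep their ordinary negative-mode precursor masses, since each acid sheds its single deuterium when it ionizes.

Finally, adjust the windows to cover those peaks and acquire the library, keeping full scan on alongside MS/MS. Pair spectra across the same broad interval, and store a separately measured retention time for each eluent in every entry.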